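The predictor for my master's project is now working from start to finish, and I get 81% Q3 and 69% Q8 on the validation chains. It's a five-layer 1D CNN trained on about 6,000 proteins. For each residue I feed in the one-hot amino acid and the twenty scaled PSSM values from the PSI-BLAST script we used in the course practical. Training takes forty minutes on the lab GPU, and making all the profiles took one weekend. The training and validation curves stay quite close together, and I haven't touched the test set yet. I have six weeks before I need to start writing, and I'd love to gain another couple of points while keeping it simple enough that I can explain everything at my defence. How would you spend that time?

I'd keep your CNN, give it protein language model embeddings and finish with a small ensemble. Your baseline is healthy, and better inputs are the likeliest source of two more points.

1. In week one, check that validation and test chains share no more than about 25% identity with training chains. Then run the baseline with three seeds, so you know how big a gain must be to beat noise.

2. That weekend, rebuild the profiles if the course script keeps only round three or later, since distant relatives can blur the local structure signal. Use `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` and stack both rounds as 40 values per residue, reusing the first if a search converges early. If your scaling is a sigmoid, which flattens strong scores, separately try raw log-odds. These changes don't help every setup, so keep them only if validation gains beat seed noise.

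3. In weeks two and three, add frozen ProtT5 embeddings. Compute them once in half precision, which should take hours at most, and cache them. Project the 1,024 values per residue down to about 128, with dropout around 0.3, and join them to your current inputs. Remove the end token so the rows match your labels. Compare PSSMs alone, embeddings alone and both.

4. In week four, widen the network's view. Your close curves suggest room for more capacity, so try residual connections and dilations of 1, 2, 4, 8 and 16. With a kernel size of 3, that covers 63 residues. Keep the change only if it beats the variation between seeds.

5. In week five, train your best model with five seeds and average the predicted probabilities. This often adds half a point to a point for an afternoon of GPU time.

6. In week six, freeze every choice and evaluate the baseline and final model on the test set once. Report Q3, Q8 and per-class recall, with a confidence interval for the improvement bootstrapped over chains. Leave the spare days for overruns.

At your defence, you can describe embeddings as features learned by filling in masked residues across millions of sequences. If you'd rather avoid a pretrained model, spend those two weeks adding HHblits profiles or one bidirectional LSTM layer, though the gain will probably be smaller. Whichever you choose, change one thing at a time and log each run, and you'll have most of your results chapter.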